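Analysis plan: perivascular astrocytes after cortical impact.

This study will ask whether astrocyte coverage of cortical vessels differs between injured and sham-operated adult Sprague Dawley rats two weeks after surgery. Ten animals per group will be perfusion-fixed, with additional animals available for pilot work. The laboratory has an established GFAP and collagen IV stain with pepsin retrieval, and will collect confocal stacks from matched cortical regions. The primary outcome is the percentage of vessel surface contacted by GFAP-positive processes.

Vessels will be defined by a label independent of both stains. In perfusion-fixed rat brain, collagen IV is often faint or undetectable where GFAP wrapping is heaviest, even without injury and after retrieval. A collagen mask would therefore tend to lower coverage, and subtracting sham values need not cancel the error.

1. We will validate the label before perfusing the main cohort. It must survive processing, continue through GFAP-dense stretches, and leave GFAP staining comparable to conventionally fixed tissue. Our candidate is a cold-perfused fluorescent dextran–acrylamide cast, which has only limited support from mice. In that species, tomato lectin can leave over a third of vessel area unmarked, and fluorescent gelatin perfusion can reduce GFAP-positive area.

2. We will reconstruct surfaces solely from the validated channel. GFAP will never fill gaps, since that would make the denominator depend on the measured signal.

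3. In pilot rats from both groups, we will compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber. This check matters because existing evidence is qualitative and may not extend to our antibody.

4. We will measure the offset between the vessel label and clearly apposed processes, choose a contact distance from it, and lock that distance for both groups.

5. Each rat will contribute one value, calculated as 100 × surface area within the contact distance of GFAP / total vessel surface area.

6. We will repeat the calculation on collagen-positive segments and report the difference by group as the estimated bias.

If no label passes validation, results will be explicitly limited to collagen-positive segments. Legends will mention staining gaps without interpreting them as basement membrane loss.

Because normal-looking sections can conceal abnormal endfeet, electron microscopy and GFAP immunoblots of isolated vessels will serve as cross-checks. Blot differences may reflect attachment strength and expression as well as coverage.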